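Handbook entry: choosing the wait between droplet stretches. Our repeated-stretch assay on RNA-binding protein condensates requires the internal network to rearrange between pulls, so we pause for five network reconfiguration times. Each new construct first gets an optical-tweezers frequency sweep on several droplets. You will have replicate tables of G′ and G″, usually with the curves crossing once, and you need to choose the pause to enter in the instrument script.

Base the pause on the slower time from a two-mode Maxwell fit.

1. Convert frequencies to rad/s, because using hertz inflates times by 2π.
2. Fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] together, sharing nonnegative viscosities ηᵢ and times τ₀ < τ₁. This step matters most. Once η₀/η₁ exceeds roughly 0.25, the inverse crossover frequency lies nearer the fast conformational time τ₀, so a pause based on it can be severalfold to over tenfold too short.
3. Use logarithmic residuals so that small moduli count, and several starting guesses to avoid local minima.
4. Compare with one mode, and with τ₀ fixed at zero, using residuals and an information criterion. Keep the simplest adequate model, because spare parameters destabilize estimates.
5. Bootstrap over droplets and confirm that 1/τ₁ falls within the sweep. Add lower frequencies if τ₁ is poorly constrained, since the pause inherits its uncertainty.
6. Enter 5τ₁, which leaves under 1% of the slow mode's stress. Record τ₀ and η₀/η₁ alongside it.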